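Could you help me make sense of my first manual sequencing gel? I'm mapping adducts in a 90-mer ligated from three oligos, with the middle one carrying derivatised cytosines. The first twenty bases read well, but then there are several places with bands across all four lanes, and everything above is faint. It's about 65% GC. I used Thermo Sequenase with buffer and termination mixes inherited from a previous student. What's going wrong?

Most likely the polymerase is stalling at your adducts, giving stops in all four lanes and little signal beyond. Run underivatised template alongside, plus a reaction without ddNTPs for each.

1. Stops unique to derivatised template are your map, usually falling at or one base before each adduct. Read their positions against the underivatised ladder.
2. Stops in both templates suggest GC structure. Add 5% DMSO or 1 M betaine and extend at 72 °C.
3. Stops at the oligo junctions suggest incomplete ligation, so gel purify the 90-mer.
4. If an unrelated control template also fades early, replace the inherited mixes and buffer.

The first adduct masks later ones, so use lighter derivatisation or singly modified templates to see those. If yours are malononitrile adducts of 5-formylcytosine and the buffer is near pH 7, the enzyme pauses after inserting A opposite them. To read further, try favouring G with 37.5 µM dATP and 150 µM dGTP, scaling each ddNTP with its dNTP.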